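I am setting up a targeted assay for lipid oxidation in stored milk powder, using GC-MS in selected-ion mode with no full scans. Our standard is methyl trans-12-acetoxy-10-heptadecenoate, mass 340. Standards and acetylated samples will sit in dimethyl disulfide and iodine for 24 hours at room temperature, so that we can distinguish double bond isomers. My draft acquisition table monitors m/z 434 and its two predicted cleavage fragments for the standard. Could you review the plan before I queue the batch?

Change the ion table first, or the instrument will miss the main products. Your standard is an allylic acetate, which chiefly undergoes substitution to two isomeric mono(methylthio) alkenes of mass 328. Your 434 channel assumes simple addition.

Monitor 328 together with 157 and 257. These fragments are 86 plus the pentyl group (71) and 86 plus the ester arm (171). Integrate both isomers, which may coelute. Add 422, 131 and 231 as secondary channels for the tris(methylthio) products.

Extend the reaction to four days, since little happens in one. Even then, expect only about three fifths thioethers, with tris products staying minor. That estimate has a narrow basis, so run the standard in full scan and establish retention times and conversion under your conditions. Calculate channels for each allylic analyte in the same way.

The assay will identify three-carbon allylic units only. Your standard and its 10-acetoxy-11-ene isomer give the same pair. To distinguish such isomers, hydrogenate a separate aliquot over Adams' catalyst before hydrolysis, acetylate, methylate, and place the oxygen by alpha cleavage.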